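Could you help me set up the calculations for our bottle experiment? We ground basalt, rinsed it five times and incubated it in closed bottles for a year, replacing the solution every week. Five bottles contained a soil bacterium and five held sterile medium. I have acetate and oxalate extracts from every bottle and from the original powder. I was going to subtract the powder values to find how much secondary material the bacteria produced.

Your original powder never went through those weekly solution changes. They leach rock just as column flow does, probably stripping reactive surfaces that survive rinsing. Fresh powder can therefore out-yield incubated powder, making your subtraction negative even if precipitates formed.

Calculate each pool as blank-corrected molarity × extract volume × total dry rock mass / dry subsample mass. Report starting and final amounts simply as acetate-extractable and oxalate-extractable. Then subtract the sterile mean from the inoculated mean, with a confidence interval. That gives the relative bacterial effect, while absolute secondary formation remains unresolved.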